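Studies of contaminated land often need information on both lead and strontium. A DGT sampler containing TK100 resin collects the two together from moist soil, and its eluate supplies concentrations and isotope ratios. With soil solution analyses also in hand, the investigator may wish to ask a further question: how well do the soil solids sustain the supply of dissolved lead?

Answer that question with a Chelex sampler deployed under matching conditions, dividing its DGT lead concentration by the soil solution concentration to obtain R. TK100 trades protons for cations, which probably releases lead that would otherwise stay sorbed. Its R can be about three to ten times too high, with the worst inflation expected where buffering is weak. Because the factor varies among soils, no fixed correction works, and a TK100 value alone is only an upper bound. Reserve TK100 for strontium and for isotope ratios.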